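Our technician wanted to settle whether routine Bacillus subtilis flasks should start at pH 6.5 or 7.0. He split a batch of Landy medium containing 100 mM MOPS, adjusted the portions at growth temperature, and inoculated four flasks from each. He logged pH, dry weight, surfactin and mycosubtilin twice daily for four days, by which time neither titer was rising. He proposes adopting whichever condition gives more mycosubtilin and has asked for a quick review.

Compare the replicate titer curves directly, and adopt the better starting pH together with its best harvest time. A ranking like this becomes doubtful when the lower pH is set with 100 mM MES, which can reduce production severalfold on its own. His flasks all shared the same MOPS medium, so that concern does not apply. His sampling also covers late surfactin accumulation and any fall in mycosubtilin. He should make the usual checks of pH traces, replicate scatter, productivity per gram and product ratio, then proceed without extra cultures.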